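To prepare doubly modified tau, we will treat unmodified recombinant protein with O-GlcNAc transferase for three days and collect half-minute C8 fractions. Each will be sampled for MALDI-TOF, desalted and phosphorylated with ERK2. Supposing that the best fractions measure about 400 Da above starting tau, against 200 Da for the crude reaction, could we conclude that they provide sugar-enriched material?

Review. This proposal selects for one modification in a protein destined to carry two. Such selection can fail if the other modification scatters the molecules more widely than the first shifts them. Mixed phosphoforms probably explain why phosphorylated tau gives no detectable sugar enrichment on C8.

For that to happen, phosphate must be present during chromatography. Here both the column and the mass measurement precede ERK2, which is the order in which enrichment works.

The conclusion would be sound. At 203 Da per GlcNAc, those fractions would average two sugars against one in the crude mixture. Phosphorylate them as proposed, expecting ERK2's usual 17–19 phosphates.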